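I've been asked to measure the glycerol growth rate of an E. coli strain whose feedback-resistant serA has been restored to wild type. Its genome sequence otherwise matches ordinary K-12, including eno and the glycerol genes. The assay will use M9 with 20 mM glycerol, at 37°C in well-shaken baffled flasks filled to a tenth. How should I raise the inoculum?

Oxygen limitation would be most people's worry, but shallow, shaken cultures take care of that at low density.

I would normally preadapt on glycerol, which means expanding a revertant on its test substrate. If a strain is held back there, variants that escape the restraint can replace it. Yeast under continuous Cas9 cutting end up mostly without Cas9, probably because those that keep it die. In glycerol-evolved cells lacking enolase, a glycerol and succinate preculture probably enriches new serA mutants, which is why those revertants should be raised on xylose and succinate.

But that requires a metabolic block worth bypassing. My strain has enolase, so glycerol flows through ordinary glycolysis, and deregulating serine synthesis has nothing to rescue.

I'll pick a colony into M9 glycerol, grow it to exponential phase, dilute into fresh warm medium and measure as usual.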